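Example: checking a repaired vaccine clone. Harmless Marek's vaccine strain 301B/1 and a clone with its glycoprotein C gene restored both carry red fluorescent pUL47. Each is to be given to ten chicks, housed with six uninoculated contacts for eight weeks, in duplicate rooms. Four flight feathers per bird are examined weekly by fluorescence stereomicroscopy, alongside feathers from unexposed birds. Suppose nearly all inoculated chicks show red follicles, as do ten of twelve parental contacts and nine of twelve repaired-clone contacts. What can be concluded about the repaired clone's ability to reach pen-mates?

The evidence for transmission lies in the contacts, since they received no inoculum. Because pUL47 is a viral protein expressed abundantly in infected feather follicle epithelium, red follicles in these birds indicate that virus reached them and replicated.

Four feathers are a small sample, so weak or patchy infections could be missed. Weekly examination gives up to 32 feathers per bird, however, and the nearly universal signal in inoculated chicks shows that both viruses are readily detected. More importantly, missed infections would only understate spread. They could raise the repaired clone's true count from nine to at most twelve, which would strengthen the conclusion.

False positives would matter more, whether from autofluorescence or from fluorescent dander settling on feathers. To overturn the result, these would have to explain essentially all nine positive contacts. Feathers from unexposed birds establish the natural background, while loose dust is unlikely to mimic a signal within the follicular tissue of freshly plucked feathers. Neither is a plausible explanation on that scale.

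The repaired clone therefore spreads naturally to pen-mates, with detectable infection in 75% of contacts, compared with 83% for the parent. The difference is a single bird and gives no evidence of impaired transmission, although groups of this size cannot establish identical efficiency. The result is what a successful repair should produce. Attributing that ability specifically to restored glycoprotein C would also require comparison with the unrepaired clone.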